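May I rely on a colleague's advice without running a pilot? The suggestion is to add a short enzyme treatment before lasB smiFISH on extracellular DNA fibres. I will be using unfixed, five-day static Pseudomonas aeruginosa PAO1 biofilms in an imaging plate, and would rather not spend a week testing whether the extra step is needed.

If the advice is partial DNase I digestion, you can adopt it without a pilot. In exactly your system, untreated fibres stay dark with lasB probes, while digested fibres label and remain visible, with up to roughly fivefold higher intensity.

Whether all that signal is mRNA is unsettled. Within the real run, include an undigested well and a digested sense-probe well, and claim mRNA only if antisense clearly outshines sense. Go ahead with 0.1 mg/mL DNase I for 30 minutes at 37°C, then rinse and hybridise.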